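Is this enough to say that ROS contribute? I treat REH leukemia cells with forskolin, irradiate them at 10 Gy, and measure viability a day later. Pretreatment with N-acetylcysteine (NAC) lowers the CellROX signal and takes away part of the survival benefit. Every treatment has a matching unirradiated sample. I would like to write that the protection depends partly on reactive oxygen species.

Calculate 1 − (irradiated viability / matched unirradiated viability) for each treatment, and compare how much forskolin reduces it with and without NAC. A smaller reduction, alongside lower ROS, supports your reading.

NAC does mislead in these cells when the agonist is 8-CPT-cAMP or its EPAC-selective relative, because those mixtures kill even without radiation. You used forskolin, which does not become lethal with NAC, as your unirradiated samples should show. Keep your design and report support for partial ROS dependence. As usual, a second compatible scavenger would strengthen the claim.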